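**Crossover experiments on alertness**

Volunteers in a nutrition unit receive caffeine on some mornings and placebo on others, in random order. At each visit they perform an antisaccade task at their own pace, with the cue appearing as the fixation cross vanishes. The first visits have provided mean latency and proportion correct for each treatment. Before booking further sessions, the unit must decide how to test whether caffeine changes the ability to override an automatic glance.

Using people as their own controls does not control when they respond. If caffeine merely hastens responses, accuracy can fall with inhibition unchanged. If it reduces lapses, accuracy can rise. In self-paced tasks, reflex-like errors often occur at 160–250 ms, but latency alone cannot establish their cause.

Redesign the sessions so that the cross's disappearance means "go," the cue follows at random 0–350 ms later, and the response is due within 450 ms of the go signal. Retain guesses. Aim for several thousand trials per person and treatment, with dense coverage 70–170 ms after the cue, where capture is expected under urgency.

For each person and treatment, graph proportion correct against saccade onset minus cue onset, and fit a curve that can fall below chance. Take paired differences in the time of recovery to 75%, the size of the dip, and the error rate on each treatment's own plateau. A pure change in pace moves trials along an unchanged curve.

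Evidence from different laboratories is mixed, so inspect individual curves for this shape before interpreting treatment effects.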